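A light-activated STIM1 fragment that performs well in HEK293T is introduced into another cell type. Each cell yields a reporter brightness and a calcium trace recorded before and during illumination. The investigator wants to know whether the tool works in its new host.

A verdict based on the brightest cells could reject a working tool. Brightness reports actuator abundance, but influx requires actuator and Orai together. Raising expression against a fixed channel supply changes their balance, so responses need not rise and can fall. Evidence for this decline comes from one β-cell line, so check your host. Plot (F − F0)/F0, with F0 measured before stimulation, against brightness for all positive cells at one fixed time. If it falls, lower expression or co-express species-matched Orai, which should make responses largely independent of brightness.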